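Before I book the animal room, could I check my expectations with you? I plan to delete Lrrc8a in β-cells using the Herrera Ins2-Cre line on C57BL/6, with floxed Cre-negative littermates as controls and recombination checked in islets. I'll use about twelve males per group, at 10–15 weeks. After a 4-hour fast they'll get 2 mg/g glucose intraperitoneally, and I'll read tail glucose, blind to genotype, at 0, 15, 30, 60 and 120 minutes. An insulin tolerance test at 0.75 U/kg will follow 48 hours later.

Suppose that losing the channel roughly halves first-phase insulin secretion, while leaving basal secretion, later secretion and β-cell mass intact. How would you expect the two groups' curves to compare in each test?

Let's follow the glucose. From the peritoneum it enters the blood, stimulates β-cells, and leaves through liver, muscle and, at high concentrations, urine. Absorption should match between groups. With first-phase insulin halved, liver output is suppressed later and uptake starts more slowly, so more glucose reaches our tail sample. Insulin-independent disposal and urinary loss soften that difference, and intact later secretion eventually closes it.

Now, only our knockouts carry Cre, so could the transgene produce the gap? It would have to impair tolerance about as much as halving early secretion does. That concern attaches mainly to the Magnuson RIP-Cre line, whereas the Herrera line is generally regarded as having normal tolerance. Cre-only mice would strengthen the attribution, but we have little reason to expect them to change it.

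Insulin promoters can also drive recombination in the brain, potentially altering weight or insulin sensitivity. This is limited in the Herrera line, and our weights and insulin test would reveal a substantial effect. In that test, we supply the insulin ourselves, bypassing the secretory defect, and 48 hours allows adequate recovery.

So we expect similar fasting glucose, followed by a moderately higher curve in knockouts, clearest at 15–30 minutes and perhaps persisting at 60, with convergence towards 120 minutes. Their area under the curve should be larger. The insulin tolerance curves should essentially overlap. We can go ahead and book the room.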